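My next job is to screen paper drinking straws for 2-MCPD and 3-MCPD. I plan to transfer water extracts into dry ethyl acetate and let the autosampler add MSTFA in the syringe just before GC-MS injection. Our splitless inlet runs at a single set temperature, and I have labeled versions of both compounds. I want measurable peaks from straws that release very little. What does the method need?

The telling detail is that the reagent meets the extract only at injection, so the inlet is also my reaction vessel. For 3-MCPD and 1,3-DCP in ethyl acetate, that arrangement gives more signal near 100 °C than at the usual 200–250 °C, possibly because MSTFA escapes a hot liner too soon. Results vary between labs, and the optimum for 2-MCPD is not established, so I will start near 100 °C and compare.

I will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of mixed standard, use 60 seconds splitless, and run triplicates at 100, 150 and 250 °C. I must judge these by raw area, because my labeled compounds would fall along with the analytes and leave the ratios steady. For the straws themselves, I will add those compounds before extraction to cancel proportional losses.

Whichever isomer responds more weakly gets the deciding vote. If cooling gives it a stronger repeatable peak, I will screen the straws at its best temperature. Otherwise, I will use 250 °C.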